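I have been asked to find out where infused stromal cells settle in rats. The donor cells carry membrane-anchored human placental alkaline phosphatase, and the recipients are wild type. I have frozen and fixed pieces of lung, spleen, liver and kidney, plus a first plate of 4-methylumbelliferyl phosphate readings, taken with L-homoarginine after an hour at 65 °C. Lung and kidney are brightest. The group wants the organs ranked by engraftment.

These readings arise whenever a phosphatase survives the heat and inhibitor and cleaves the substrate, whether it belongs to donor or host. Mouse kidney can keep substantial activity of its own under these conditions. That evidence is limited, and I cannot assume it holds in rats, but ranking raw values could have me reporting a renal graft that does not exist.

I therefore need several rats given only the infusion vehicle, with every organ processed alongside the recipients' organs. Neither a buffer well nor a quiet spleen tells me what kidney contributes. I will convert slopes using placental phosphatase standards, normalize to protein, and calculate recipient mean minus vehicle mean for each organ, with a confidence interval. I will also stain the fixed pieces beside vehicle tissue and a known positive.

Kidney enters my ranking only if it exceeds vehicle and shows reporter staining or mRNA. If both groups read equally high and nothing stains, I will exclude it as background and say why. Lung can stand if its own controls read low.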